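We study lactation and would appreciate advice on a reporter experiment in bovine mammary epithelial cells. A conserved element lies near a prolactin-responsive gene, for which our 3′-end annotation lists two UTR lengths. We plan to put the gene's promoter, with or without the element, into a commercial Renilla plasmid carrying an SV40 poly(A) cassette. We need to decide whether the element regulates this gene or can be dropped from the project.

Test it with the gene's own proximal polyadenylation site (PAS) as well. An enhancer can raise expression from a weak proximal PAS even when the SV40 version shows nothing or a decrease. This is known for the PTEN and NUDT21 promoters in human MCF7 cells. In bovine cells, treat it as a possibility to check.

1. Locate the proximal PAS from your annotation.
2. Make four native-promoter constructs: SV40 with and without the element, and proximal PAS with and without it. This is the essential step. Include about 100 bp around the proximal site and leave none of the SV40 PAS behind in that pair.
3. Transfect equimolar amounts in 24-well plates, starting from 400 ng per well for a 5,000 bp plasmid, plus 100 ng firefly control. Read at 24 hours and repeat independently.
4. Normalize Renilla to firefly and report the element's fold change for each PAS. Divide the proximal value by the SV40 value. Responsive combinations in MCF7 give about two to five. If yours is within replicate scatter of one, SV40 is sufficient for these conditions.
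5. If it is higher, SV40 is concealing an effect. More efficient processing is the likely explanation, but look at RNA before saying so. Use an actinomycin D chase for stability and 5′ RACE for the start site. Measure read-through by qPCR using linearized plasmid, DNase-treated RNA and random hexamers. Even for PTEN, it is unresolved whether the enhancer influences cleavage, elongation or termination.
6. Regardless of the luminescence, delete or repress the genomic element. Measure isoforms and total mRNA with and without prolactin. At PTEN, the enhancer supports an acid-induced switch to the short isoform, although losing one copy hardly alters resting isoforms, total mRNA or protein. That endogenous behavior isn't established for other genes.

Keep the element in the project until you have both the four-construct comparison and the endogenous measurements.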